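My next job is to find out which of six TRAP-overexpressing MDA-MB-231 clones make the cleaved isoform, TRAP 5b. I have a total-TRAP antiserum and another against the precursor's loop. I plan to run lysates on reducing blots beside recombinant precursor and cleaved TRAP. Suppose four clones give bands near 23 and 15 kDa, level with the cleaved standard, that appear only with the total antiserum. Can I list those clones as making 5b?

The words "only with the total antiserum" make me pause, because that reasoning fails in immunofluorescence. In fixed MDA-MB-231 cells, the total antiserum stains vesicles that the loop antiserum misses even when a blot detects no 5b. If I were naming the isoform in a vesicle, I would first need to stain cells with precursor and no detectable cleaved form.

But what is my evidence here? The proteins will be denatured, reduced and separated by size. Intact precursor runs as one longer chain, whereas cleaved TRAP separates into two smaller fragments, and I will have standards for both on the same gel. A precursor that the loop antiserum failed to recognize would still run at precursor size. Whatever causes the disagreement in fixed cells, my assignment doesn't depend on a missing loop signal, so the ordinary procedure will do.

1. I will lyse the six clones on ice with protease inhibitors and measure the protein concentrations.
2. I will heat equal amounts in reducing sample buffer and treat both recombinant standards the same way.
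3. I will run them with a ladder on a gel that resolves small proteins, then transfer under conditions that retain a 15 kDa fragment.
4. I will confirm even loading, block the membrane, probe with the total-TRAP antiserum and its secondary antibody, and take an unsaturated exposure.
5. I will compare each lane with the standards, scoring the full-length band as 5a and the pair near 23 and 15 kDa as 5b.

The question is which lysates contain cleaved TRAP, and fragment size answers it without any extra staining experiment. If four clones show the pair level with the cleaved standard, I will list those four as making TRAP 5b.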